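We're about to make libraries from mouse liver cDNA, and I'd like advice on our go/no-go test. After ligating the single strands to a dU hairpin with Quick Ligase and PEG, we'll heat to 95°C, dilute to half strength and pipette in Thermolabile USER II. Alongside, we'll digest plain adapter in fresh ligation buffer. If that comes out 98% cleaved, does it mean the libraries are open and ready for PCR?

No. That control can pass while about nine-tenths of your ligated product stays closed in the heated, diluted reaction. The reason is unknown.

Base the decision on a defined oligo ligated, heated and diluted like your samples. Run it with and without enzyme on a denaturing gel, and take 1 − treated/untreated for the intact ligated band. Unless that shows good cutting, purify the ligations on RNA Clean & Concentrator columns, then digest in 1× CutSmart for 15 minutes at 37°C. Expect about 85% cleavage from the combined steps, and amplify that material.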